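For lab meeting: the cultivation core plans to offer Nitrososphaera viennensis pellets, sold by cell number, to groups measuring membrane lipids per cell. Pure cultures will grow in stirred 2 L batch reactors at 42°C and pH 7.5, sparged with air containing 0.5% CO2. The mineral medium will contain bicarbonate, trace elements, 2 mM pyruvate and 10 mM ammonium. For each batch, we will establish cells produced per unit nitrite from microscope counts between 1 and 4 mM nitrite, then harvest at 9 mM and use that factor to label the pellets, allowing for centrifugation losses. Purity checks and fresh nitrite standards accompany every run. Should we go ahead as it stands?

I need the number on the label to be right, because any error passes directly into every customer's lipid per cell. Contamination and drifting nitrite measurements are covered by the purity checks and fresh standards. Centrifugation losses are allowed for, and calibrating each batch handles differences between runs. Pyruvate mainly scavenges peroxide for this organism, so I don't expect appreciable growth on it independent of ammonia oxidation.

That leaves the assumption that the yield measured between 1 and 4 mM nitrite holds up to 9 mM. More than half of the final nitrite is produced after the last count. Nitrite records energy metabolism, and ammonia oxidisers can keep producing it while division slows or stops. Is there reason to expect that here? Bicarbonate and CO2 sparging should keep carbon available, and holding pH at 7.5 prevents acidification. About 1 mM ammonium remains at harvest, so the cells should not be starved. However, none of this prevents stress from accumulating nitrite or depletion of a trace nutrient, and both would act most strongly in the uncounted interval. A beautifully linear early calibration would reveal neither.

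I don't know how far the yield actually falls in this medium, but I can bound the consequence. If division stopped at 4 mM, the label would overstate cells by 9/4, or 2.25-fold. If yield merely halved thereafter, the overstatement would be 9/6.5, nearly 40%, making lipid per cell almost 30% too low. Such a bias could repeat in every batch and look like good reproducibility.

The risk of systematically overstating cell numbers is too large for me to approve this as it stands. Since the core already counts each batch, I would move that effort to harvest, label pellets from a direct count of the resuspended cells before aliquoting, and use nitrite only to decide when to harvest.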